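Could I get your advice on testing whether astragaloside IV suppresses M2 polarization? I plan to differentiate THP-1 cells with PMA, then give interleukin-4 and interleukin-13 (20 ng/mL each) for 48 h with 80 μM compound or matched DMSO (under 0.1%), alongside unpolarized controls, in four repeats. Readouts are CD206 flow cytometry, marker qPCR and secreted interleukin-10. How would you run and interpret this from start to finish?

Let me start with the dose, since 80 μM sounds high and dying macrophages would also make less interleukin-10. To mimic inhibition, the compound would have to kill a substantial share of the cells. Astragaloside IV is a saponin, but a mild one, generally tolerated by cultured cells at tens of micromolar. Your readouts also differ in their dependence on cell number. CD206 is measured per live cell and qPCR is normalised to reference genes, so simply having fewer cells would lower neither. Toxicity is an unlikely explanation for a fall in all three, and I would keep the dose.

For the run, I would differentiate with roughly 100 nM PMA for 24 to 48 h, wash, and rest the cells for a day. Then add the cytokines together with compound or vehicle, keeping DMSO equal in the unpolarized wells. Staying under 0.1% requires a stock above 80 mM, so make sure it is fully dissolved. Do the four repeats on separate days, with every condition in each.

At 48 h, clear and freeze the supernatants for the interleukin-10 ELISA. Detach the cells gently, block Fc receptors, and stain for CD206 with the usual live/dead dye and a fluorescence-minus-one control. Record median intensity and percentage positive among live singlets. From parallel wells, measure MRC1, CCL17 and CCL22 against two stable reference genes.

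For interpretation, first confirm that the cytokines raised the markers above unpolarized levels. Then compare compound with vehicle, paired by repeat, using ΔCt values for qPCR and reporting effect sizes with confidence intervals.

If CD206, the transcripts and interleukin-10 consistently fall towards baseline, you can conclude that astragaloside IV suppresses M2 polarization in this model. A fall in only one supports a marker-specific effect, and no change despite good induction means no detectable suppression at 80 μM. Go ahead as planned.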